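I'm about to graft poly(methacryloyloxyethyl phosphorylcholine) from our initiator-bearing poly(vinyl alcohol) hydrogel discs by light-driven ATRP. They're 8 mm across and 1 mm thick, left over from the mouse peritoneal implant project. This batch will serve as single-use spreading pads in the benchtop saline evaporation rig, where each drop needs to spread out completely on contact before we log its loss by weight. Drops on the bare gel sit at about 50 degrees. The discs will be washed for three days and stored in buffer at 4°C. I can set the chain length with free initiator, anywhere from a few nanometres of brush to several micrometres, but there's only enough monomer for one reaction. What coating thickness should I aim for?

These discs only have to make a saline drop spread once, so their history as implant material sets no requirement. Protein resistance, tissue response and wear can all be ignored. What remains is to make sure the drop meets only phosphorylcholine. On a flat, densely grafted solid, a thin film might manage that. A hydrogel is uneven and porous, and some chains will grow inside it, so a nominal thickness may leave poly(vinyl alcohol) exposed. Longer chains give more margin against that risk.

General principles do not locate the point where coverage becomes sufficient. What limited experimental evidence shows is that a few nanometres barely shifts the contact angle on this gel, while a layer over a micrometre lets water spread flat. The middle of the range is uncertain, and you have no second reaction with which to explore it.

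Is anything lost at the thick end? Chain lengths will be less uniform and the surface may roughen, but neither matters for a disposable wetting pad. The coating's water content is also small beside that of a millimetre of gel.

I would leave out the free initiator, or nearly so, and grow several micrometres of brush. Try one saline drop on a washed disc before the series, and log a disc without a drop for background evaporation. I am confident of complete spreading provided the grafting succeeds.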